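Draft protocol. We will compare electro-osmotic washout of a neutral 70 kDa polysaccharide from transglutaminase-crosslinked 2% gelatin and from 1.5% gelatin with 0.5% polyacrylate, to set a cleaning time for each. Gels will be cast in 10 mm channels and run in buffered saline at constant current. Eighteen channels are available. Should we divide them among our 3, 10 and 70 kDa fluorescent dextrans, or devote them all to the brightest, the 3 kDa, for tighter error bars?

Comments. The second option times a small molecule to predict a large one. A porous material can sort travellers by size, and two materials needn't sort them alike. Replication does nothing to remove such a bias.

Here the bright dextran could make you stop washing plain gelatin too early, leaving polysaccharide behind, and run the blend longer than necessary. Even at 2% polymer, the 70 kDa tracer can have half the mobility of the 3 kDa in gelatin, and one and a half times its mobility in the blend. Gelatin probably sieves it, while the blend may keep it out of slow, narrow pores. Not all laboratories find the same pattern, so take the first option and test your own gels.

1. Assign three channels to each combination of gel and dextran.
2. Measure resistance R, and calculate the field as E = IR/L, for current I and channel length L.
3. Follow each front with the field on, then off for the same time. Divide the difference in speeds by E.
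4. Plot this mobility against size, allowing either gel to slope up or down.
5. Base each cleaning time on that gel's 70 kDa mobility.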